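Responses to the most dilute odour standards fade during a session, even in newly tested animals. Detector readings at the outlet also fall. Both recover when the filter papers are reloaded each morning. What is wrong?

Your odour sources are almost certainly running down. Each puff removes some of the compound on the paper, and more evaporates between puffs. The weakest standards show it first because even a modest loss takes them towards the response threshold. Fading in fresh animals rules out adaptation as the main cause, and the falling detector signal, restored by reloading, points to the cartridges.

Replace them during the session. To find out how often, puff a fresh cartridge of the weakest standard into the detector at your usual flow, duration and interval, and note when the signal has fallen by about 10%. Leave a matching cartridge unused for the same time, then puff it once. If only the first has faded, set a limit on puffs. If both have, limit the time since loading too. Check each compound, as the most volatile will usually go first.

Until you have those figures, use a fresh cartridge for each animal, and only one to three puffs for very volatile compounds. Load a fixed volume, typically 10 microlitres, on identical papers, cap both ends, and allow the same equilibration time before use. Make sure air passes over the paper only during the stimulus. If you use hexane, switching to paraffin oil will slow and steady the release, although you will need to recalibrate because the airborne concentration changes.

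For long runs, a few millilitres of solution in a sealed headspace vial makes a much larger reservoir. Allow a consistent interval, starting at about a minute, for the headspace to recover. If you need constant output for hours, use a stronger source diluted with clean air, or a permeation tube.

Treat existing late-session data at low doses cautiously, since they will make the animals look less sensitive than they are. In future, log each cartridge's age and puff count, and take a detector reading at the start and end of each block.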